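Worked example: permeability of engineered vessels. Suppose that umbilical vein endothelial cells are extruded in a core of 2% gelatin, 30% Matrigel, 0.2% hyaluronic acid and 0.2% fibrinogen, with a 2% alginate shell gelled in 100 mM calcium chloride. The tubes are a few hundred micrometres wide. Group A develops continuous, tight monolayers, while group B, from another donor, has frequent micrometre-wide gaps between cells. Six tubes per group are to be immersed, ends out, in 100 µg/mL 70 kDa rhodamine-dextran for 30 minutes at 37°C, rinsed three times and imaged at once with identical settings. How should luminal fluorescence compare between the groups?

Before reaching the cells, the dextran must cross the alginate and any matrix lining it. If those excluded it, both groups would look dark regardless of their junctions. However, 70 kDa dextran is a flexible coil with a hydrodynamic radius of roughly 6 nm, and 2% calcium alginate generally slows and partly excludes such molecules without stopping them. The dilute core is more open, and its gelatin melts at 37°C. Assuming a shell 50–100 µm thick and a rough diffusivity of 10 µm²/s, crossing takes about 4–17 minutes. Transport would need to be several times slower to erase the contrast, and both groups share the same shell.

Rinsing could also drain the leaky tubes preferentially. But escape is governed by the same slow diffusion as entry, so brief rinses and immediate imaging should preserve most of the luminal signal.

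Group B should therefore have clearly brighter lumens, because micrometre gaps are about a hundred times wider than the tracer, while group A should stay near background. B need not reach the bath's intensity. Measure inside the lumen on confocal sections, so that dextran retained in the shell is not counted.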